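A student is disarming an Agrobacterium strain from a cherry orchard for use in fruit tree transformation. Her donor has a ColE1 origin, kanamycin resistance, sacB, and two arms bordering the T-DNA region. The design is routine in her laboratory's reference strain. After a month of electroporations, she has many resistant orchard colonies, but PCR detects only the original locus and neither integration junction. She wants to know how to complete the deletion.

Question 1: Why is another month of screening a poor investment?

Answer: Her donor vanishes unless it integrates promptly, and some strains give no detectable crossovers. The colonies may be naturally resistant, which plating untransformed cells would reveal. Neither picking nor counterselection creates the missing event.

Question 2: What should she build instead?

Answer: She needs a border-free pVS1 donor, whose replication should extend the opportunity for exchange. Spectinomycin resistance and sfGFP, together flanked by directly repeated FRT sites, go between 1 kb arms. The backbone carries sacB, eforRed and another resistance gene. Green then tracks the cassette, while red tracks the unwanted backbone. Support for the design is limited, so she must verify it in her strain.

Question 3: How does she recover the deletion?

Answer: She grows about eight transformants in separate antibiotic-free overnight cultures to permit plasmid loss, then plates on M9 with spectinomycin and 10% sucrose. Plasmid carriers can escape sucrose, so she restreaks green, non-red colonies and waits for color. She confirms replacement by PCR from outside the arms, excises the cassette with Flp, cures the Flp plasmid, and sequences.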